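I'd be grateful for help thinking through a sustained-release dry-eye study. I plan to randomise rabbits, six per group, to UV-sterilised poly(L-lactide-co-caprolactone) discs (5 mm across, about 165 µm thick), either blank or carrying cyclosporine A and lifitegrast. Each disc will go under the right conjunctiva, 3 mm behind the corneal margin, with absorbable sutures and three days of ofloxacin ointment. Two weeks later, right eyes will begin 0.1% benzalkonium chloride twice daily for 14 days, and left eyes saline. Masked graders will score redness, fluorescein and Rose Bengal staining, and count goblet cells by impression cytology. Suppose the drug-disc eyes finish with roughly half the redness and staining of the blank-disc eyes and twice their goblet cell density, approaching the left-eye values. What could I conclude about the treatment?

The informative comparison is between the two sets of right eyes. Both receive the same polymer, surgery, sutures, antibiotic and benzalkonium chloride, so drug loading is the systematic difference. Lower redness and staining alongside higher goblet cell density also fit the anti-inflammatory actions of cyclosporine and lifitegrast.

One concern is that the implant or sutures could irritate the conjunctiva, so that the drugs merely suppress inflammation caused by the device. To explain the result, that irritation would have to account for much of the damage in blank-disc eyes four weeks after surgery. A thin disc of this slowly degrading polymer should cause a mostly local reaction, whereas repeated 0.1% benzalkonium chloride produces widespread surface injury and goblet cell loss. Some redness near the sutures is plausible, but it would hardly explain the corneal staining difference. Scoring just before the challenge and taking cytology away from the implant would help separate the two.

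A second concern is that absorbed drug might reach the left eyes and shift the reference values. The dose in a disc this small, spread over weeks in a rabbit, should give little systemic exposure. Any such effect would also leave the randomised comparison of right eyes intact.

The timing does define the claim, since the discs are in place before injury begins. The result would show that the combination implant substantially protects rabbit eyes against benzalkonium-induced surface damage and preserves goblet cells, with benefit evident four weeks after implantation. That is consistent with sustained delivery, although release measurements or tissue concentrations would be needed to show how long each drug persists. It would not establish reversal of existing dry eye, restored tear production, a contribution from both drugs or superiority to drops. Those questions would need implantation after induction, tear measurements, and single-drug and eye-drop groups.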